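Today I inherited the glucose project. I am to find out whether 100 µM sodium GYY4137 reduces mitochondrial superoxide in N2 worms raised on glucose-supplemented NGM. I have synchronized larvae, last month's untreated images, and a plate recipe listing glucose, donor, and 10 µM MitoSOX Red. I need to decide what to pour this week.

What would a dark worm mean with this recipe? GYY4137 can quench MitoSOX in the plate, so I could mistake lost probe for protection. I therefore need separate treatment and staining plates.

The interference is sparsely documented, so I'll check it without worms. I'll compare color and fluorescence on seeded plates holding vehicle or donor, each with and without dye, following the recipe's order and timing. I'll repeat this in buffer with xanthine and xanthine oxidase, subtract each matching dye-free blank, and divide donor signal by vehicle signal. Anything reproducibly below one rules out co-exposure.

Then I'll pilot the unvalidated alternative. I'll treat without dye, wash three times in M9, and stain in darkness on donor-free 10 µM plates, just long enough for clear vehicle signal. After an hour's gut clearance on reagent-free food, I'll measure terminal bulbs at fixed settings.

A brief donor exposure before washing will check carryover, though not internalized donor. I'll believe a decrease only if membrane potential holds and an independent redox sensor agrees.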